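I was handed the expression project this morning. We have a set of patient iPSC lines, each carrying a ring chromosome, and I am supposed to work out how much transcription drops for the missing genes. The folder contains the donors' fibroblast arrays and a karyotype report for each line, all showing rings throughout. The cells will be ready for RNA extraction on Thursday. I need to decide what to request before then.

Above all, I need DNA from Thursday's harvest of every line for a SNP array. Rings can shed large pieces in iPSCs and still look like rings, so nothing in this folder establishes present dosage. One good clone cannot vouch for its siblings either.

I'll calibrate on regions of known copy number, then convert each segment's log2 ratio L with 2 × 2^L. I'll label genes one-copy or two-copy only if they fit within noise, setting aside gains and intermediate values. I'll keep donor breakpoints wherever the new DNA agrees.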